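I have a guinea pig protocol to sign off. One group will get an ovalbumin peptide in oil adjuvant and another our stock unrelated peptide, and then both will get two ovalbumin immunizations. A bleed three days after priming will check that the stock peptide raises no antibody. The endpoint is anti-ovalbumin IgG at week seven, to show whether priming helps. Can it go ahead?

I notice that we certify the control early and rely on it late. Something that looks quiet at the start of a procedure can still influence what follows, and if it is the sole reference, its influence gets assigned to the test treatment.

Our early bleed comes before any whole ovalbumin is given, so it says nothing about what the stock peptide does to that response. If it lowers the week-seven titer, we'll announce that priming helps when it may do nothing.

I know that in mice a nonhomologous peptide can pass just such an early check and still reduce the eventual anti-protein titer roughly threefold, with antibodies against the peptide emerging only later. That evidence is thin and may not carry over to guinea pigs, but this protocol couldn't tell us.

I'll return it with two changes. We need a concurrent adjuvant-only group taken through both ovalbumin immunizations, and we should test for antibody to the stock peptide again at week seven. On log10 titers with Tukey intervals, the ovalbumin-peptide group must exceed the adjuvant-only group as well as the stock-peptide group before we say priming helps.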